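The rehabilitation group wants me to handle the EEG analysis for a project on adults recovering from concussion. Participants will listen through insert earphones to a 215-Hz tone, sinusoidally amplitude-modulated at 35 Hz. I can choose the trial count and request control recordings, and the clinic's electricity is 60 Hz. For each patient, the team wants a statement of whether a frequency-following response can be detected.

I need to settle what counts as a response before seeing any spectra. Modulation puts sidebands at 215 minus 35 and 215 plus 35, and phase locking to either is also a frequency-following response. Healthy adults occasionally pass at the upper sideband but not the carrier, so testing 215 Hz alone might miss someone. That finding rests on slim evidence with a 220-Hz tone modulated at 40 Hz. It is not established in patients or with our tone, so I will track whether it occurs here.

First, I will fix the targets. The lower sideband, 180 Hz, is a mains harmonic and must go. That leaves 215 and 250 Hz. The carrier stays because, where this is known, it is the one detected more often. The 35-Hz envelope gets its own analysis.

Second, I will ask for about 1,140 accepted trials of a 450-ms tone at Fz, average them in time and then take the spectrum. I will request fixed polarity. If it ends up alternating, I must subtract the two polarity averages, since adding them cancels both targets.

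Third, everyone gets the same test. I will subtract the resting power spectrum, compare each bin against the mean of the others by permutation, and seek a significant peak within ±2 Hz of each target.

Fourth, I will feed separate, matched silent epochs through the full two-target rule. If they pass more often than our intended false-positive rate, I will tighten it.

Fifth, I need recordings with the tube clamped. Stimulus leakage contains 250 Hz as well as 215, and I cannot call a surviving peak neural.

I will report a response when either target clears all this, specifying which. Otherwise I will review noise and trial count, then write "not detected," adding that this does not establish impairment.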